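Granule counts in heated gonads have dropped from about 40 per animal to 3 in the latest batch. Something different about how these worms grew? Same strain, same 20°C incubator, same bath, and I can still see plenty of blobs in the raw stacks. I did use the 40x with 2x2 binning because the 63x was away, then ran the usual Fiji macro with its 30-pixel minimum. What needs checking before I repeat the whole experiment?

The likeliest culprit is the macro's 30-pixel minimum, so hold off repeating anything. Assuming the same camera and no binning at 63x, each pixel is now about 3.15 times wider and covers ten times the area. A granule that used to occupy 50 pixels now occupies about five and gets discarded, which would explain why you can see blobs that aren't counted.

Check the pixel sizes of an old and a new stack under Image > Properties, confirming against the acquisition metadata. Multiply 30 by the square of old pixel width divided by new pixel width. That should give about 3 pixels, or 12 if the 63x images were also binned. If the macro counts 3D voxels, account for any change in z-step too. Rerun a few stacks and overlay the detections on the raw images.

If granules are still missed, look at the mask before size filtering. Any blur or background subtraction radius in pixels needs dividing by the change in pixel width. A fixed intensity threshold will probably need resetting as well, since the objective and binning both alter brightness. Check against hand counts in three or four heated and unheated animals, then apply one set of settings to the whole batch.

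At 3 pixels, noise can pass as granules and close neighbours merge, so you may not recover all 40. The batch may still support comparisons with its own controls, but I wouldn't pool its counts or sizes with the 63x data. If you need comparable numbers, reimage on the 63x if you have fixed slides, and repeat otherwise. I'd only investigate growth conditions if counts stay low with the original optics.

For future runs, set the size limit in square microns and have the macro log each image's pixel size.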